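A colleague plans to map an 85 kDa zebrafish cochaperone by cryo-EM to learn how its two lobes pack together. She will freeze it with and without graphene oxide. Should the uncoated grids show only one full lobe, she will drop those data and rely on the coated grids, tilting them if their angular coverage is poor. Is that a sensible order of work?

Search the uncoated data before tilting. With human kinesin-binding protein and a phase plate, such data hide whole particles in orientations that graphene oxide misses. Her protein may differ, but this is the place to start.

She should remove the dominant partial classes from the full stack, redo 2D classification with more classes and retain even tiny sharp classes showing both lobes. If these add views, she should merge them with the intact coated-grid particles. If gaps persist, she should try 30–35° tilting, which sacrifices signal but can help proteins this small.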